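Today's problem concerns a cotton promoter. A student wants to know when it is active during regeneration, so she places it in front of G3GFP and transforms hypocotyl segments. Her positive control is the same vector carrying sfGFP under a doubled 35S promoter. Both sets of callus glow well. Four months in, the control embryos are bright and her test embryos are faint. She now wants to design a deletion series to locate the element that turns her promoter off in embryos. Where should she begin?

She should begin by establishing that the promoter turns off at all. Her comparison treats two green proteins as interchangeable, and in cotton they can part company once embryos form. Even with an identical vector and promoter, G3GFP goes pale while sfGFP and Clover remain bright. Nobody knows why, but she could spend a year hunting for an element that does not exist.

Have her add two constructs: her promoter driving sfGFP, and doubled 35S driving G3GFP. She should photograph several independent lines of each construct as callus and as embryos of matching stage, holding the settings constant and subtracting the signal of empty-vector tissue.

Now look at the doubled 35S pair. If G3GFP brightness divided by sfGFP brightness drops in embryos, the reporter is suspect, since that promoter is plainly working. Then look at the sfGFP pair. Only if her promoter loses ground there should she start deletions, using sfGFP.

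Could she just correct her old numbers? No. The evidence is qualitative and comes from one cultivar, so it supplies no correction factor.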